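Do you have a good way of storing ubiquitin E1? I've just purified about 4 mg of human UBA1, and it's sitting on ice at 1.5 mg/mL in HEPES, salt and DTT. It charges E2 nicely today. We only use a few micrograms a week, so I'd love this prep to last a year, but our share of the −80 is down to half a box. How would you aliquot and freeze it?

I'd snap-freeze it in 10% glycerol, as a few larger reserve tubes plus tiny single-use aliquots. UBA1 generally keeps for a year or more at −80 but dislikes repeated thawing and long spells on ice, so freeze it today. You'll only use a few hundred micrograms a year, so most of it can stay in bulk.

Add one volume of 50% glycerol in your buffer to four volumes of protein, with fresh DTT to 1 mM to protect the catalytic cysteine. Spin cold for 10 minutes at top speed in a microfuge. You'll have about 3.3 mL at 1.2 mg/mL, or roughly 10 µM.

Make sixteen 5 µL aliquots (6 µg each) in PCR tubes and four 80 µL refills, then split the rest among three tubes. Freeze everything in liquid nitrogen. That takes seven slots, plus a corner with the dividers removed for a small bag of PCR tubes. When the small aliquots run out, thaw one refill, split it and snap-freeze again. One extra freeze is usually well tolerated, and this covers well over a year.

Thaw each aliquot quickly in your fingers, spin it down and keep it on ice. Use it at 50 to 100 nM, diluting just beforehand, and discard leftovers that day. Avoid aliquots much below 5 µL, which tend to dry out.

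If even that takes too much room, bring one refill at a time to 50% glycerol and keep it in a manual-defrost −20. It stays liquid, so you can dip into it, but check its activity monthly.

Test one frozen aliquot this week in a short E2 charging time course on a nonreducing gel, and keep the image as your benchmark for each refill. Use limiting E1, around 5 to 10 nM, because excess enzyme can hide a substantial loss of activity.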